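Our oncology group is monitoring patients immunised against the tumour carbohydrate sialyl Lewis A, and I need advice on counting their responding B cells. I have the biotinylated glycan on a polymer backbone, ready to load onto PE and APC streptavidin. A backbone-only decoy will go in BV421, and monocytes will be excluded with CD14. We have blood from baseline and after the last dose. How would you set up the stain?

Block Siglecs before adding the glycan. Its α2,3-linked sialic acid may attach to these receptors on irrelevant B cells, which would appear in both colours yet escape your CD14 and decoy exclusions. Start with 10 µg/mL anti-Siglec-9, and accept only PE-positive, APC-positive, BV421-negative B cells. That antibody choice rests on limited experience with streptococcal capsules, and the relevant Siglec varies with the glycan, so test blockers afresh. Compare treated and untreated portions from both visits, seeking one that lowers baseline binding while preserving any population that appears after immunisation.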